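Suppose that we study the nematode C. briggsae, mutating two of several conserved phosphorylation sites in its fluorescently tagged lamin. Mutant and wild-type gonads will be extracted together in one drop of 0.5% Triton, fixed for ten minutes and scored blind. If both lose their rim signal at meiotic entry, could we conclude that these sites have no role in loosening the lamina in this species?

Unequal detergent exposure is an obvious concern, which the shared drop removes. The deeper weakness is inferring full function from a process driven nearly to completion, where a feeble contributor and a vigorous one can finish alike. Variants of the protein APC, for instance, are hard to distinguish when highly active kinases already ensure that much of their target gets tagged.

Here the untouched sites might support complete extraction, and we could report a species difference that does not exist.

In C. elegans, a two-site mutant extracts much like wild type yet largely lacks the normal meiotic decrease in rim-to-interior lamin ratio. For C. briggsae this is only a suspicion, to be tested in unextracted gonads. Measure background-subtracted ratios in equatorial planes, and first confirm that wild type shows a decrease from mitotic to transition-zone nuclei. Then compare the proportional decrease between genotypes, with gonads as replicates. A smaller decrease in the mutant would implicate the sites despite normal extraction.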